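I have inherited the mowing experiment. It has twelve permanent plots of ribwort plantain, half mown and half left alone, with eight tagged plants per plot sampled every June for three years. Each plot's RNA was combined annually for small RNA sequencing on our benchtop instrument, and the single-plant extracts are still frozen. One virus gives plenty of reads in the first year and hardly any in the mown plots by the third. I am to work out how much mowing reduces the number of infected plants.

Could I divide the best first-year signal by eight and call that the least one infected plant would contribute? Only if yield per infected plant stayed comparable. It depends on virus abundance and on silencing activity, and similarly infected pools can differ by orders of magnitude. All eight plants in a blank plot might still carry the virus, however deep the run.

So I need RT-PCR on every plot's pool from every year, above all the blank ones. I will match the primers to our assembly, run positive and negative controls, sequence the bands, and re-extract unexpected positives wherever tissue remains. Whenever a pool amplifies, I will test its eight extracts separately and report positives over eight, with a binomial interval. Then I can compare treatments, using plots as replicates.

Perhaps silencing weakens as infections persist. That explanation is unproven, though following the tagged plants will at least show whether the virus stays while its reads fade. If any extracts are missing, I will leave that plot's count undetermined rather than enter zero.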